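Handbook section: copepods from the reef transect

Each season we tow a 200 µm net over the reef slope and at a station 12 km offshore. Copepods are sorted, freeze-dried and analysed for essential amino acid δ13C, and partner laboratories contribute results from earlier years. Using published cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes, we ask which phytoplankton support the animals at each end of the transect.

1. Request Ile, Leu, Lys, Phe, Thr and Val, and confirm Ile in partner files. The four groups tolerate losing Lys, but losing Ile blends diatoms with prasinophytes. Keeping only common columns can therefore remove the likely contrast between reef and offshore feeding.
2. Calculate centred value = δ13C − sample mean, using identical amino acids for cultures and copepods. This removes baseline shifts. Drop one column afterwards, because the values sum to zero.
3. Train linear discriminant classifiers on the complete and available panels, centring afresh for each. Do not judge importance from the first axis, because Ile contributes mainly to the second.
4. Read the cross-validated errors for each pair. The dependence on Ile is documented for just one library, and total accuracy can mask it.
5. Where the two groups blend, rerun for Ile or combine them. If combining removes your question, compare centred Phe, Thr and Lys directly, since reef consumers tend towards higher Phe and lower Thr and Lys.
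6. Flag copepods distant from all clusters, because unrepresented foods such as cyanobacteria still receive a known label.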